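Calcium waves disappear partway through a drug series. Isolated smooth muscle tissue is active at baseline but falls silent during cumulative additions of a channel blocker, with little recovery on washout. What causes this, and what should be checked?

Most likely the blocker is doing its job and washing out slowly. Calcium waves depend on store refilling, so sustained block of entry can stop them abruptly once stores fall below a threshold. Lipophilic blockers such as dihydropyridines also linger in tissue and tubing. The other main candidates are rundown from illumination or dye loss, and solvent accumulating with each addition.

The quickest way to separate these is a parallel preparation given matching vehicle additions, timing and imaging. If it stays active, the drug is responsible. If it also stops, repeat without solvent, and check temperature, pH and oxygenation. Waves in a previously unilluminated field point to photodamage, which calls for lower light and short recordings.

In the silent tissue, look for movement, since contractions can outlast detectable waves, and then apply 10 mM caffeine. A good transient shows that the indicator and stores still work, whereas a weak one suggests depleted stores or failing tissue. Then try 60 mM potassium, where a poor response despite a good caffeine response suggests persistent block of voltage-gated entry. Ionomycin at the end confirms that the indicator can respond.

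Next time, keep DMSO at or below 0.1%, use smaller steps around the concentration that caused silence, and wash for 30 to 60 minutes. If recovery stays poor, use one concentration per preparation and confirm with a chemically unrelated blocker, particularly if silence required unusually high concentrations. Micromolar isradipine, for example, can inhibit T-type as well as L-type channels, so compare it with another dihydropyridine and a T-type blocker such as TTA-A2 before naming the channel.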